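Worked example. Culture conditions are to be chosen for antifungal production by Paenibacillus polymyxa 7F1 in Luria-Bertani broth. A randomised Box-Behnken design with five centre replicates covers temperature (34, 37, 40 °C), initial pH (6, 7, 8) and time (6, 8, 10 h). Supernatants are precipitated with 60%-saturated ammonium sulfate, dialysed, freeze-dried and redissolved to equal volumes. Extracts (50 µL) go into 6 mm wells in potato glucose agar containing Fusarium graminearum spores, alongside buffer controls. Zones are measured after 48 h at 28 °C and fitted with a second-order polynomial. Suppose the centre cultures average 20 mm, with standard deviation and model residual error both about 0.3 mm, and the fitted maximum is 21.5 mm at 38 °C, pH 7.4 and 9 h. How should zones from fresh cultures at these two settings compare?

A clear zone tells me how far an inhibitory concentration spread before the fungus grew, so I first ask what else could produce one. Carried-over ammonium sulfate or a pH difference might, and plain buffer would not reveal either. However, dialysis largely removes both, and they would have to survive it unequally to create a 1.5 mm difference. Without an antifungal, I would expect growth almost to the well's edge, nothing like a 20 mm zone.

Could the quadratic have invented the peak? In coded units, the optimum sits at about 0.33, 0.4 and 0.5, comfortably inside the design. The residual error matches the replicate scatter, so there is no sign of lack of fit. I roughly estimate the prediction uncertainty at 0.2 mm, and picking the fitted maximum adds only slight optimism. Erasing the gain would take an error five times the residual, which is unlikely with such a good fit.

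I therefore expect fresh cultures grown at 38 °C and pH 7.4 for 9 h to give about 21 to 22 mm, against about 20 mm at the centre settings. Run side by side, the optimum should win by roughly 1.5 mm, perhaps slightly less.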